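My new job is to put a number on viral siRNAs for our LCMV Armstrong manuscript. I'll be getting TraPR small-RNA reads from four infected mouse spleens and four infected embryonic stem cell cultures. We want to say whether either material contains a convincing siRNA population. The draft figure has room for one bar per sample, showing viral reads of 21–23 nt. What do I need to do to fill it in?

I need to look at segment ends first. Terminal reads with a non-templated 5′ G give spleen a 20-nt peak, outside my window. In stem-cell TraPR libraries, 21-nt ones sit inside it and could inflate my bars.

I'll keep complete termini, check the reference for that G, and map with soft-clipping, letting up to three clipped bases count toward length. I'll flag the G-bearing end reads, remembering that reverse records end in C. Each sample then gets counts, length peaks and phasing with and without them. I'll inspect both strands, across segments and in the terminal 100 nt, for 22-nt steps continuing inward.

Will subtracting them definitely get me closer to the truth? No. They might be broken mRNA ends, but they might include real siRNAs. The 20-mer occurs without Dicer, which doesn't settle the 21-mers. I'd reject those only if they persisted at similar levels in matched Dicer-null total small RNA, normalized to spike-ins and viral load.

I'll draw single bars if the conclusions match, and paired bars if they differ.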